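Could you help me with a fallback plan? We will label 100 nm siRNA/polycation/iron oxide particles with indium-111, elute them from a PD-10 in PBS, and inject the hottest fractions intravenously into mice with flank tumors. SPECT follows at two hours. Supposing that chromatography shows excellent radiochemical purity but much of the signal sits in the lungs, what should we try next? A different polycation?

Keep the polycation for now, and look at the last thing the particles go through. Purification is itself a treatment, and objects assembled by electrostatic attraction can gather into larger ones when their medium changes.

For your particles, PD-10 elution in PBS can create micron-scale aggregates, probably through contact with the resin and weak charge repulsion. These still carry their label, so chromatography looks fine, but they can catch in the first capillary bed they reach, which is the lung. You could end up redesigning a sound formulation.

Run a cold batch, sizing it before and after the column. Then pass the pool, about 1 mL, through a sterile 0.22 µm PVDF syringe filter and size it again. You want one population with a polydispersity index below about 0.3, and can expect to keep about four fifths of the material. If aggregates are responsible, lung signal should fall, though that benefit is inferred from the size change. For the animals, filter first, assay the filtrate against a calibration curve of the same particles, and inject a volume equal to dose per kilogram times body mass divided by filtrate concentration.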